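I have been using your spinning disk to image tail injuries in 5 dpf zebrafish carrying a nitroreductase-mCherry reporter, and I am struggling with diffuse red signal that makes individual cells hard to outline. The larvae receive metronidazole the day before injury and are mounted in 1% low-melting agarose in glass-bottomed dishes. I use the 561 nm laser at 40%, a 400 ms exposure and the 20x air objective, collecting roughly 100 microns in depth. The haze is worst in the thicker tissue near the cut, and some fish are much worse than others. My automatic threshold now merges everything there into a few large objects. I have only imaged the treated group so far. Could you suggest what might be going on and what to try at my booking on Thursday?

My best guess is that much of the haze is real mCherry from cells killed by the metronidazole, made worse by out-of-focus light crossing between the disk's pinholes in thick tissue. Differences in ablation would explain the variation between fish.

On Thursday, bring injured and uninjured larvae from both treated and vehicle groups, plus a few injured non-transgenic siblings. Image them first at your current settings.

- If the haze is mainly in treated fish, it is probably debris. Wash well and, if your design permits, allow another day before injury.
- If it worsens with depth in vehicle fish too, it is optical. Mount the tail flat against the glass, collect only the nearest 30 to 50 microns, and use a water immersion objective if available, since air lenses lose sharpness with depth.
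- If non-transgenic wounds glow too, autofluorescence is contributing, so use them to estimate background.

Check for saturation as well, because it merges neighbouring cells. If you find any, try 20% power and 200 ms, then keep settings fixed across groups.

For analysis, use individual slices, subtract background with a rolling ball larger than a cell, then apply a local threshold and watershed. You can try this on your existing stacks before Thursday. If cells still merge, a point-scanning confocal will reject the haze better.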